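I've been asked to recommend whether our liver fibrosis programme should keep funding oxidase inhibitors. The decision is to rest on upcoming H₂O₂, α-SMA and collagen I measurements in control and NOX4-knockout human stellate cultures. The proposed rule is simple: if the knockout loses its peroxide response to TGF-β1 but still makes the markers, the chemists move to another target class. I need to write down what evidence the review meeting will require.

My worry is that this rule discards a whole enzyme family after removing one member. In hTERT-HSC and LX2 cells, NOX1 keeps activation going when NOX4 is depleted, and blocking induction takes the loss of both. We could abandon the programme just when we ought to be considering two targets. Labs get differing results here, so I need evidence from our cultures before arguing either way.

The most valuable addition is transient NOX1 silencing. I'll request scrambled and NOX1 siRNA in each genotype, with immunoblots proving depletion. I won't wait for a stable double knockout, which may be difficult to obtain.

Each group gets vehicle or 2 ng/mL TGF-β1, followed by Amplex Red at 24 hours and markers at 48 hours. I want peroxide presented as H₂O₂ / (mg protein × hours) on one shared axis. Pooled CRISPR-edited hTERT-HSC lose the induced rise but have a higher resting level. If ours do that, a fold-change slide would hide it from the meeting.

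I also need RT-qPCR and blots for the other oxidases and their partners, p22phox included. I mustn't shortlist only what goes up, because NOX1 can do the job at its usual expression. Anything detectable stays in consideration.

Diphenyleneiodonium at 2.5 µM would be an optional early look, provided we check viability. It hits other flavoproteins, so I can't choose a target from it.

Before money moves, I'll want single and combined knockdowns in unedited cells and a second line. Impairment with the pair but neither alone would establish redundancy and argue for covering both. Continued high peroxide would send me looking for another source. Only induction despite low peroxide would support considering independence.

I'll recommend that the programme stay open until the combined depletion has been read.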